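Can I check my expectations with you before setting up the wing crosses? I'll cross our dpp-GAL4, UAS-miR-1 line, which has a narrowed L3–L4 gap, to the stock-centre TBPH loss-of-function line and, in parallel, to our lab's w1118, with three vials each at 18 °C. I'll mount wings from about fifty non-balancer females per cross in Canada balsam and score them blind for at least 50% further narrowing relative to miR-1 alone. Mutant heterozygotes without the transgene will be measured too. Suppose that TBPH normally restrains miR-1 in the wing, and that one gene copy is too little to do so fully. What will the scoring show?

The dpp driver puts miR-1 between L3 and L4, so that gap reports its activity, and 18 °C keeps expression modest, leaving room for enhancement. If one TBPH copy can't restrain it fully, activity rises and the gap shrinks. Could the stock's background interfere? To overturn your prediction, it would need an opposing modifier about as strong as the TBPH effect, acting in a single copy. Nothing suggests that, and your transgene-free heterozygotes will reveal any independent change in spacing. So expect narrower gaps and more wings meeting your 50% criterion than in the w1118 cross, with the proportion depending on the effect's strength. Heterozygotes alone should look essentially normal.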